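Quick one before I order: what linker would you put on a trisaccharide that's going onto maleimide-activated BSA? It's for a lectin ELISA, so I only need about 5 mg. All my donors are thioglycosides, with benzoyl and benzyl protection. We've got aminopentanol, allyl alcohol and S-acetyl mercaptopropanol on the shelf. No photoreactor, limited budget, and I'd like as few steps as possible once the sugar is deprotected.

Use the aminopentanol, and add the thiol after deprotection. Protect it as the N-benzyl-N-Cbz derivative, which tolerates NIS/TfOH and debenzoylation, then gives the free amine during your final hydrogenolysis. Plain N-Cbz also works and saves a step.

The thioacetate only looks shorter: it is vulnerable to thioglycoside activation, comes off with the benzoates and poisons palladium. Activating the donor before adding the acceptor can get around the first problem, but not the other two. Allyl can react with NIS and would be reduced to propyl.

Order Traut's reagent. Treat the amino sugar with about 1.5 equivalents in degassed phosphate at pH 8 with 2 mM EDTA for 30 to 60 minutes. Adjust to pH 7 and add it straight to the maleimide BSA, at roughly 3 to 5 sugars per maleimide. Don't store the thiolated sugar, because it cyclizes and loses its thiol. After two hours, or overnight in the cold, cap with cysteine, dialyze and check loading by MALDI. Make some cysteine-capped BSA as your ELISA blank.

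SATA is better if you want a storable intermediate, at the cost of a hydroxylamine step. If you haven't bought the activated BSA yet, diethyl squarate couples the same amine to ordinary BSA more cheaply.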